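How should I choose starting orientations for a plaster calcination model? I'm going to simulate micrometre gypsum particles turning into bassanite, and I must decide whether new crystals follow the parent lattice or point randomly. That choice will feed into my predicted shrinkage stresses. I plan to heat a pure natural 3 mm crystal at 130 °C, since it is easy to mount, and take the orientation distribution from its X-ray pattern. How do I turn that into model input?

That pattern could put the wrong rule into every stress you calculate. Millimetre crystals yield bassanite with no bulk alignment, however orderly their surface needles look. Gypsum powdered before heating yields grains that behave as single crystals in submicrometre electron diffraction. Trapped water may cause recrystallisation in big pieces, or a broad beam may average domains rotated by cracking. Neither explanation is established.

Measure particles like those you will simulate. Grind to micrometre size first, then heat for 1 hour at 130 °C. Sieve below 35 µm, sonicate for 20 seconds in absolute ethanol and deposit on carbon-coated grids. Take electron diffraction from roughly 400 nm areas in several grains at 200 kV, staying within about 3,400 electrons/Å². Longer exposure transforms bassanite, so discard patterns with calcium oxide rings, or [010] patterns missing the weak h0l spots with odd l.

Single-crystal patterns support local inheritance in small grains, although an exact axis mapping requires indexing one grain before and after conversion. If you get them, model locally coherent bassanite and state the mapping as an assumption.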